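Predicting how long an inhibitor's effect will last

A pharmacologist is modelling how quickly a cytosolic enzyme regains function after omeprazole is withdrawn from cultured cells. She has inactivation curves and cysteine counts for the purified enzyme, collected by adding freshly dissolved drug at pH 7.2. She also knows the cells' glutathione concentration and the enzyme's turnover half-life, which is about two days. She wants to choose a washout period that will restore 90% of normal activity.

The washout period depends chiefly on whether reduction frees the modified enzyme. Borrowing the gastric disulfide mechanism would suggest repair by cellular thiols, but that mechanism begins with acid activation. Drug kept near neutrality can instead produce a reduction-resistant cysteine adduct, thought to be a thioether at benzimidazole carbon 2. Neither its structure nor its generality is settled, so test the enzyme before modelling it.

Add 5 mM dithiothreitol (DTT) to partly inactivated enzyme and follow activity beside an unreduced reaction. Measure free thiols before and 15 minutes after the addition, using Ellman's reagent in SDS on centrifuged, desalted protein of remeasured concentration. Include a chemical repair term only if activity rises, with returning thiols supporting disulfide cleavage. A plateau shows protection from further attack and provides no repair rate.

If neither quantity recovers, assume that activity returns through new synthesis. At constant total enzyme in nondividing cells, the inactive fraction follows I(t) = I₀exp(−kt), where k is ln 2 divided by the turnover half-life. Going from 80% inactive to 10% then takes three half-lives, or about six days here. An overnight washout would be far too short.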